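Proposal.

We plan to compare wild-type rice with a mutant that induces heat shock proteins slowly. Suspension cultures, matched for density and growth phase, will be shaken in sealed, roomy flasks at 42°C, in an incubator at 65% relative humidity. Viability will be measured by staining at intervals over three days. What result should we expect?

Review. Unequal culture age is the obvious objection, but matching the growth phase answers it. Days of heat in unsaturated air also bring to mind seedling assays, where hydroponic rice probably dies partly because its shoots lose water faster than its roots replace it. Survival there can reflect water retention as well as cellular protection.

That requires tissue from which water evaporates into the air. Your cells are immersed, have no shoots, and are sealed off from the incubator's atmosphere, so its humidity cannot dry them. Expect the mutant to lose viability sooner if prompt induction matters under this treatment. Run the time course as written, with replicate flasks and unheated controls, and read any difference as one of cellular heat tolerance.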